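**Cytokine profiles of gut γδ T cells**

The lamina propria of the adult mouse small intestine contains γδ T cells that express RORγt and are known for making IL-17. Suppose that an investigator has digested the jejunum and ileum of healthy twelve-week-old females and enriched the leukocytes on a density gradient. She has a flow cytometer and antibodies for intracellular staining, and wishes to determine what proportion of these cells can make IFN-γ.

The decisive step is priming with IL-23. PMA and ionomycin alone elicit almost no IFN-γ from this population. IL-12, the customary inducer, reveals fewer producers than IL-23, mainly because it elicits fewer cells making both IL-17A and IFN-γ. A plausible reason is that the cells gain Tbet while retaining their type 3 identity and IL-23 receptor.

The suspension is first cultured in complete medium at 37°C with 40 ng/mL mouse IL-23 for 3 hours, without a transport inhibitor. PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) are then added for a further 3.5 hours. After a cold PBS wash, the cells are stained for viability and surface markers, then for RORγt, IL-17A and IFN-γ.

Capacity is the percentage of live RORγt+ γδ T cells positive for IFN-γ, less the monensin-only percentage. Single and double producers are both reported, together with the stimulus.

The advantage over IL-12 rests on limited steady-state evidence. Its size can be checked by priming a parallel well with 20 ng/mL IL-12 on the same schedule.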